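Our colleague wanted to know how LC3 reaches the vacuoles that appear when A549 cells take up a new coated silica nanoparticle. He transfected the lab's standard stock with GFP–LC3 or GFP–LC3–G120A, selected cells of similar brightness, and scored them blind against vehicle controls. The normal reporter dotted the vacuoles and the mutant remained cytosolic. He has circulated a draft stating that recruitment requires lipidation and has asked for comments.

The detail that matters is that every image comes from the standard stock, which still lipidates its own LC3. That untagged protein could be occupying the vacuoles ahead of the mutant. G120A can be diffuse in such cells and still form puncta under the same stimulus once lipidation is abolished, so the draft's conclusion could be reversed. Blinding and brightness matching do not address this.

He should repeat the work in an ATG5 knockout alongside its parental line, first showing by immunoblot that chloroquine brings up no LC3-II in the knockout. Each line gets each reporter separately. Each pairing then gets vehicle, particles, or a two-hour starvation, for twelve groups in all. Only parental cells with normal GFP–LC3 should respond to starvation.

For every pairing, he should subtract vehicle puncta per cell from treated puncta per cell. Borrowing the parental baseline would mislead, because p62 builds up in knockouts and can aggregate with unlipidated LC3.

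Recruitment of both reporters in knockouts would show that lipidation is unnecessary, although lipidated LC3 might be favored when present. A response restricted to normal GFP–LC3 in parental cells would support his draft, provided the vacuoles still form in knockouts. If knockouts recruit the normal reporter alone, he should investigate leftover or ATG5-independent lipidation.

He should also use a vacuole membrane marker to exclude aggregates, then remove soluble protein with saponin and blot what remains for endogenous LC3, normalizing to a membrane protein. Particle-dependent LC3-I retention in knockouts, with no LC3-II, would corroborate association without lipid. Finding that retention in parental cells as well would make a knockout artifact less likely.

He may yet be right. This masking has little evidence behind it, competition has not been tested, and its relevance to particles is unknown. For now, the draft should say that G120A was not recruited in cells containing endogenous lipidated LC3 and that the requirement is unresolved.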